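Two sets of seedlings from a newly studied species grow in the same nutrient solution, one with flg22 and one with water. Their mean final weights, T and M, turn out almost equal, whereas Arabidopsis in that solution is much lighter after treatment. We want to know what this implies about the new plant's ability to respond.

Seedling weight reflects the medium as well as the plant. Inhibition at sucrose level s is therefore I(s) = 100 × (1 − T(s)/M(s)). A value near zero at the customary 1% does not determine I(0), and in poppy, on limited evidence, omitting sucrose uncovers inhibition. Arabidopsis has its own function, positive even at 1%, so it confirms only the peptide. It follows that we must measure both I(0) and I(1), with everything else fixed, before blaming species or genotype. If only I(0) is reproducibly positive, with healthy controls, we should assay without sucrose.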